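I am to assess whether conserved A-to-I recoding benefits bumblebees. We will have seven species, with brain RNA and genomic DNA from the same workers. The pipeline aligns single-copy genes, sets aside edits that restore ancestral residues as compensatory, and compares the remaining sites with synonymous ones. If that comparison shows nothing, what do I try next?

Polymorphisms posing as edits would be the usual worry, but matched DNA deals with those.

I am less comfortable with sorting sites by their past. When rival explanations predict the same history, sorting on it just awards the cases to whichever explanation I started with. An ancestral G tells me that its protein once worked. But if a bee benefits from making two versions, both must work, so useful editing should often restore old residues too. I could be discarding my best candidates while retaining nonrestorative sites that now prefer G, and then wrongly reporting no benefit.

So I will keep everything and ask whether the substitutions implied by compensation occurred. For each path, I will call ancestral editing from two other species, at least one descended from that ancestor. The tested bee stays out, since a change to G erases its editing.

I need recoding and synonymous counts above 10% editing, N and S, and below 5%, Nw and Sw. Assuming that weak sites prefer A, and stronger unwanted editing is purged no less efficiently, at most NA = S × Nw/Sw strong sites prefer A. With background nonsynonymous and synonymous A-to-G rates RN and RS, I expect at least NA × RN + (N − NA) × RS substitutions, and can test for a deficit by simulation.

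Cephalopod labs disagree about whether replacement is slowed, so I cannot assume it in bees. I will rerun with different species sets, then with different ancestral editing rules.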